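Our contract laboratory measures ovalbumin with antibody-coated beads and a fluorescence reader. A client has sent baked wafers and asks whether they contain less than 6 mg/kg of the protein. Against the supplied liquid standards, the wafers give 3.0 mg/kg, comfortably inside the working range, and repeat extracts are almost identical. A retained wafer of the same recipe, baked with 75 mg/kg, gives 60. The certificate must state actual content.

Beads, like ELISA wells, detect only protein that is extracted and recognised. Thus reading = content × recovery at that content. Dividing by another wafer's recovery leaves:

Estimate = content × (sample recovery / reference recovery).

That ratio need not be one, even with identical baking. In egg ELISA, recovery can slip from roughly 80% at high levels to 40% at traces, halving the estimate without spoiling precision. Evidence is limited, and the size for beads must be measured.

These wafers fail if recovery is below 3.0/6, or 50%, so hold them. Add diluted egg premix to batter to give 0, 3, 6, 12 and 30 mg of ovalbumin per kg of finished wafer. Bake, then extract each level repeatedly beside the samples.

Treating the response as straight between neighbouring references, with contents c1 and c2 and readings y1 and y2, a reading y gives:

Content = c1 + (y − y1)(c2 − c1)/(y2 − y1).

Stay within the references. Pass the wafers only if they read below an independently made 6 mg/kg wafer by more than the measurement uncertainty.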